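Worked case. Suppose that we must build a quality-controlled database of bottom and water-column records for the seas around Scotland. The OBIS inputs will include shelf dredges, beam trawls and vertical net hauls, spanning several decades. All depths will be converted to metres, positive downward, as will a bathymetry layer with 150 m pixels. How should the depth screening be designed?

Mixed units and signs would be most analysts' first concern, but the conversion settles that.

The subtler difficulty is that many legitimate observations touch the boundary against which they will be tested. Such observations have no room for error, so a strict test may reject them in bulk.

In this case the boundary is the mapped seabed, and the dredges and trawls touch it. Deleting all records beneath their pixel can sacrifice about half of those with a depth, predominantly on the shelf, probably through small mismatches. The database might emerge only 5% benthic, with the loss misreported as bad data.

We therefore screen twice and report twice. The coarse screen excludes records deeper than 500 m whose coordinates fall on the shallow side of that contour, and may reject as little as 0.3%. The fine screen compares each remaining record with its pixel, allowing a tolerance based on reported depth accuracy. Records above that band are planktonic, those inside it benthic, and those beneath it flagged and retained. Since heavy losses are not found everywhere, we pilot both screens on a random sample and tabulate the flags by source and station.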